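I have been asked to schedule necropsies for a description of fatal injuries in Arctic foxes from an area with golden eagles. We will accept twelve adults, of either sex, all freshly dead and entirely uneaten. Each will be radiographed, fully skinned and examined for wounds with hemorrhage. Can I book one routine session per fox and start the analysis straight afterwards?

Diagnosis from wounds depends on the wounded tissue still being there. When feeding removes it, eagle kills get missed, and feathers in the mouth, probably bitten from the attacker, may be the only clue left. Waiting for those to be identified would hold up my analysis.

But that loss requires feeding, and these bodies will be whole. Any talon punctures will be present with their surrounding hemorrhage, and no ribs will have been severed during a meal.

I'll book the twelve ordinary sessions. Full skinning already exposes the upper neck and shoulders, where talon wounds that bled establish eagle predation even with an intact skull. Analysis can begin after the last necropsy.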